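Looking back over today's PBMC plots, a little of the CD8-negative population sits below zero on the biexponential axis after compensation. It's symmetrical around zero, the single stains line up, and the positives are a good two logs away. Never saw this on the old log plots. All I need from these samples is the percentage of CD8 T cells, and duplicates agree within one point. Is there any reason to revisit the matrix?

No, your matrix sounds fine. Compensation subtracts an estimate of spillover from a noisy measurement, so cells with no real signal land on both sides of zero. A symmetrical spread is what you should see. The old log plots couldn't display negative values and simply piled those events against the axis.

Overcompensation would pull a population increasingly below zero as it got brighter in another channel, and your aligned single stains argue against that.

With two logs of separation and duplicates within one point, go ahead and report the percentages. Just make sure your parent gates include the events below zero, and count CD8 within CD3-positive cells, since some NK cells express it dimly. If the negatives look too broad, adjust the biexponential width, which only changes the display.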